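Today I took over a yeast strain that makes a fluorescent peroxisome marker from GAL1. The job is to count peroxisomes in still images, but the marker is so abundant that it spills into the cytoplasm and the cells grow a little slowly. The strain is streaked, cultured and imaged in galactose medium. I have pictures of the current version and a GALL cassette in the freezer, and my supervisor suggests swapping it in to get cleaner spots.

Reaching for the weaker promoter is the standard move, and it goes wrong when I expect it to be tighter as well. GALL actually leaks more than GAL1 during raffinose growth before induction. But my cells live in galactose throughout, so I have no off state to protect. I only need less marker, and GALL provides that. I'll integrate a single copy and check that the spots stand out in our usual cultures, including in the dimmer cells, since its output is low and uneven. Then I'll start counting.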